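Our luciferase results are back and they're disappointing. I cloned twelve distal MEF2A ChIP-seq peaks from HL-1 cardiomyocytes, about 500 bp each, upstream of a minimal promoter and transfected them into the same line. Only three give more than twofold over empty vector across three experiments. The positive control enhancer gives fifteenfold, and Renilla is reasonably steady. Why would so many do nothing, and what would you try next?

Three in twelve is a normal hit rate, and your controls suggest the assay works. The likeliest explanations for the rest, in order, are:

- Many bound sites aren't active enhancers. Check HL-1 or heart H3K27ac and DNase-seq or ATAC-seq first, and favour open, acetylated peaks with central MEF2 motifs.
- Some may not be bound at all. Distal peaks outside open chromatin are often false positives, even at a stringent FDR, so drop those unless ChIP-qPCR confirms them.
- The fragments may omit partner sites. For acetylated negatives, try 1 to 1.5 kb spanning the open region.
- Some need their own promoter or a stimulus. Swap in the likely target promoter, or try phenylephrine after withdrawing norepinephrine and reducing serum overnight.

I'd also mutate the MEF2 motifs in your three positives to establish dependence. If an important candidate stays silent, use CRISPRi and measure nearby genes, since plasmids miss activity that needs native chromatin.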